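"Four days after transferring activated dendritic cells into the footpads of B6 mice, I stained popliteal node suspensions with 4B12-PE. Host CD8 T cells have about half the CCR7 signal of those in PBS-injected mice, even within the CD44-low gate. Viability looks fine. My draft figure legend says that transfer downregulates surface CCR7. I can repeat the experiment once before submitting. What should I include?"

Writing "downregulates" now could mistake covered receptors for lost ones. Transfer may raise nodal CCL19, which can block 4B12 binding while CCR7 stays on the surface.

In the repeat, halve every suspension, including PBS controls. Mock-wash one half and strip the other in ice-cold 0.2 M acetic acid with 0.5 M NaCl. Neutralize immediately, wash twice, then stain. If recipients rise to match stripped controls, write "consistent with receptor occupancy."

This effect is not universally reproduced, so check it beforehand on cold CCL19-loaded cells, finding the shortest harmless exposure that restores staining, around 15–60 seconds.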